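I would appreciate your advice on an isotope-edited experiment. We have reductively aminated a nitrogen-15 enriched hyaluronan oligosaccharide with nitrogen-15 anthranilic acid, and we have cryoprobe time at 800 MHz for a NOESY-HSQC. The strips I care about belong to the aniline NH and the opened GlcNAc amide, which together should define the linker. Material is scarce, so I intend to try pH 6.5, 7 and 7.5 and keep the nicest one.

Widen the series to cover pH 6 through 10, concentrating points above 8.5 and including 9.4. Isotope editing cannot recover protons that exchange rapidly with water. Your range probably leaves the aniline exchanging through protonation, and the amide should outlast the limit near 9 that generic rates imply.

Titrate one sample at the final run's temperature, checking both NH signals in 1D spectra, and optimize the weaker. Trust that result over 9.4, which is known for only one compound. Finally, assign protons and carbons at your optimum and at pH 6. Matching shifts support an unchanged conformation.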